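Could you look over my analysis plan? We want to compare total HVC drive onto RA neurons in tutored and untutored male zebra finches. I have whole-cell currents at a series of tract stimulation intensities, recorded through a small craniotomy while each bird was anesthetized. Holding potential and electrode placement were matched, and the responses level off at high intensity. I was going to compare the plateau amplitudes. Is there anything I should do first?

A plateau current arises when stronger stimulation recruits no further axons connected to the recorded cell. In straight parasagittal slices, some HVC axons can be severed, which is why one would cut on a ramp of about 26°, dorsal side down. You recorded from intact brains, so no fibers were lost to slicing. Go ahead with your comparison. Confirm that tripling the stimulus adds nothing, apply the same series resistance criteria throughout, and measure the early monosynaptic component. Then compare the groups, treating the bird as the independent unit.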